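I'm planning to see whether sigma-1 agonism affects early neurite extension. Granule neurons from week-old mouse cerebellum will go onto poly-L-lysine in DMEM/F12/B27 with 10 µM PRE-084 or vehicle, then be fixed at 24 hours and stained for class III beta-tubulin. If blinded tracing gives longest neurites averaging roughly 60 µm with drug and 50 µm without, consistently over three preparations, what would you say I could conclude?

Let's start with what we would have: an extra 10 µm, or about 20%, in each preparation. At 24 hours these neurons are putting out their first processes, so the measurement suits a question about early extension.

Could PRE-084 be acting elsewhere? We are well above its sigma-1 affinity, which is roughly in the nanomolar to tens of nanomolar range. However, it is a fairly selective ligand, and its binding to the usual alternative receptors is weak, generally needing around 10 µM or more. Another target would have to be substantially engaged and also promote outgrowth. That is possible, but less likely than action at a receptor we are probably saturating.

We might also wonder whether the drug changes which neurons survive to be traced. Shifting the mean by a fifth would take sizeable, length-selective loss within one day. That seems unlikely, and neuron counts from the same images would reveal it.

So we could conclude that 10 µM PRE-084 modestly increases longest-neurite length in these granule neurons at 24 hours, consistent with sigma-1 agonism promoting early outgrowth. To go on and say that the receptor is required, we would show that an antagonist such as NE-100, or receptor loss, removes the gain.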